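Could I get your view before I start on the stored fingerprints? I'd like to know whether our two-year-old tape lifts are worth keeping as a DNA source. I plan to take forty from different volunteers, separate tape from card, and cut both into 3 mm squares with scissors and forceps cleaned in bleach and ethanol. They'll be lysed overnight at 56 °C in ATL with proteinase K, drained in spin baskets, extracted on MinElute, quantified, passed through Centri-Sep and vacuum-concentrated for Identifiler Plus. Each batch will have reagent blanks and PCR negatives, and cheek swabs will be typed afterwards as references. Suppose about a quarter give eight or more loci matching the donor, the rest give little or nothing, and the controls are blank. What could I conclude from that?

What catches my eye is how much handling these tiny samples get. Cutting, spin baskets, two columns and vacuum concentration each offer a chance for stray DNA to enter, and a fingerprint may hold only a few cells' worth. So could contamination account for your successes?

It would have to supply each particular donor's alleles at eight or more loci. DNA from you or from a consumable would carry someone else's genotype, and the chance of an unrelated person matching across that many loci is vanishingly small. Carryover from another lift would match the wrong volunteer. The cheek swabs are the obvious source of the right genotype, but you're typing those afterwards. Blank reagent controls also argue against contamination running through the process. An occasional stray allele could still appear in one tube, but it wouldn't build a matching profile, so the extra handling doesn't change my reading.

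You could conclude that some of your two-year-old lifts retain donor DNA that this method can recover and type. Ten out of forty is 25%, with a 95% confidence interval of roughly 13–41%. The failures are unsurprising, because people deposit very different amounts and some DNA is lost in storage and extraction. Eight or more loci is generally enough for an informative comparison with a known person. I'd keep the lifts, expecting a useful profile from about one in four.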